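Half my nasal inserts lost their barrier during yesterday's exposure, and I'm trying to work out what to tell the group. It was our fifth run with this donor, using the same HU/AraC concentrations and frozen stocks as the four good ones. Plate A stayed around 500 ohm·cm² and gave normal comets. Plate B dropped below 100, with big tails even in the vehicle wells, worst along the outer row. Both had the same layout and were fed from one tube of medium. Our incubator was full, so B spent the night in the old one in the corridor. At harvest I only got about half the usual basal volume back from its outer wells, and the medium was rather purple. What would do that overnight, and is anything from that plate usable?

The corridor incubator almost certainly had low humidity and low CO2. Losing half the volume at the edge means evaporation, which would roughly double the salts and HU/AraC, while purple medium means it went alkaline. Together those could readily wreck the barrier and damage DNA. Plate A effectively clears the donor, medium and stocks.

Look for a dry water pan, an empty or disconnected cylinder, and a door that doesn't seal, which could explain both problems. Check CO2 and temperature independently of the display. To confirm, leave a weighed plate of medium in each incubator overnight, then compare weight loss and colour immediately on removal. If you kept any basal medium, measure its osmolality.

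I'd exclude all of plate B from the treatment analysis, including the inner wells, since they shared the atmosphere and the vehicle controls failed. Don't reuse leftover inserts even if their resistance recovers. Plate A stands, with fewer replicates.

Repeat B in your usual incubator, booking the space before dosing and filling spare wells with sterile PBS. If there is no room, delay until there is or until the old one passes the overnight test.

You can tell the group: "Plate B appears to have dried out and gone alkaline in the corridor incubator. We're excluding it for failed controls, keeping A and testing that incubator before anyone uses it again."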